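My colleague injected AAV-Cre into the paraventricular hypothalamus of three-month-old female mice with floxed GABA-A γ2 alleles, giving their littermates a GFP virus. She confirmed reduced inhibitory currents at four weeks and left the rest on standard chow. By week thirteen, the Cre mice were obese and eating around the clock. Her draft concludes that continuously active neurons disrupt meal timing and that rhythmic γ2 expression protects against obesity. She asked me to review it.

The draft assumes that the neurons were alive at week thirteen. After this deletion, they can appear simply disinhibited at four weeks and degenerate by eight to twelve. Her phenotype is also what a paraventricular lesion produces, whereas acute activation suppresses feeding. Normal survival in developmental knockouts would not help her case, since those probably compensate.

She should first count neurons in the endpoint brains with a marker independent of the virus, such as NeuN. She should then collect cohorts at four, eight and twelve weeks for counts and cleaved caspase-3, include Cre-injected wild-type mice, and compare the onsets of altered feeding and degeneration. The evidence for degeneration is mostly qualitative, so her own time course matters. Wherever cells have died, she cannot attribute the obesity specifically to signaling.

Her claim about rhythm needs adult replacement. She should inject Cre into floxed mice that also carry a Cre-activated constitutive γ2 copy, verify steady, near-normal protein, retained inhibitory currents without a day–night difference, and endpoint survival, and then measure feeding again.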